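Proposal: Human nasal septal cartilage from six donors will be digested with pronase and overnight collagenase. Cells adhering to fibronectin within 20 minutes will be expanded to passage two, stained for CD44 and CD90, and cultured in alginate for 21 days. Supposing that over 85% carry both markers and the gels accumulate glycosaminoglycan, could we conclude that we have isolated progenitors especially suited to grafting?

Review: Every measurement is made on the chosen fraction, after a further treatment. Such a design credits the choice with whatever the starting material could already do, and with whatever it acquires afterwards. Here adhesion makes the choice and expansion is the further treatment. Unsorted septal cells also make matrix, and by first passage CD44 can climb from about 6% to 90%, and CD90 from 20% to 85%, without any selection. Your hoped-for result could therefore appear with no enrichment whatever.

In this tissue, roughly half the fresh cells can adhere, against a progenitor frequency near 1%. After expansion, they can resemble unattached and unsorted cells in both markers and overall growth, and they have shown no matrix benefit over the unsorted digest. The functional evidence is thin and other groups' findings vary, so the proposal should test this directly.

Please report attachment for each donor, and stain before culture as well as after. Take attached, unattached and unsorted cells into alginate at the same passage, and judge benefit by glycosaminoglycan content and matrix staining. Measure type I and II collagen and differentiate all three towards bone, fat and cartilage, because results disagree on collagen expression and on whether unattached cells are multipotent. To claim progenitors, add low-density cloning and demonstrate sustained proliferation.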